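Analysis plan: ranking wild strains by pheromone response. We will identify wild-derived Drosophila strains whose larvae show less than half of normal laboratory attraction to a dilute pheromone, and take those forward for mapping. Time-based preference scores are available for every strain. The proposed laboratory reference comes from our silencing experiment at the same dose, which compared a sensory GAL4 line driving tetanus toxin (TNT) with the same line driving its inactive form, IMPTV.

The proposed reference larvae express IMPTV. Although this protein cannot cleave synaptobrevin, it can weaken attraction. A depressed reference would lower our cutoff, and strains that deserve mapping would pass as adequate responders. No general correction factor exists, so selection will wait for a new reference.

1. We will cross UAS-TNT to the driver's empty landing site to obtain larvae expressing neither toxin (B).
2. We will test them alongside background-matched IMPTV (I), TNT (T) and driver-only larvae, retesting the wild strains in the same sessions.
3. Each plate will supply one score: (time on pheromone − time on solvent)/total time.
4. We will calculate Tukey confidence intervals for B − I, the loss without cleavage; I − T, the further loss from synaptic block at comparable expression; and B − T, the total deficit.
5. We will set the cutoff at B/2 and carry the uncertainty in B into each classification.

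If B − I proves small and tightly bounded, the original reference was adequate. Until then, any shortlist based on I/2 will be labeled as possibly incomplete.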